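Labelling a living system can change the behaviour under study. Fluorescent beacons that bind an engineered RNA, for example, can increase both that RNA and its protein, probably by slowing its decay. The effect depends on dose and cell line, so tolerance in one setting doesn't transfer to another.

Likewise, a tagged piece of the yeast protein Sup35, added to track prion aggregates, can make mutant and normal aggregates look equal in size. It possibly compensates for the mutation by recruiting chaperones. Both labels alter the biology without obvious harm.

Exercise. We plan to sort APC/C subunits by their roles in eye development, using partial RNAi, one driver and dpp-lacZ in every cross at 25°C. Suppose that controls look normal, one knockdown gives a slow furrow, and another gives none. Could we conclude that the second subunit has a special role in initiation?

Solution. No. Every phenotype would be seen through a label whose effect may vary with genotype. As with beacons, tolerance in controls needn't transfer, and as with the fragment, the label may distort a difference between strains. Here it can magnify a defect, so two knockdowns that both slow the furrow could land in separate classes.

Specifically, dpp-lacZ can prevent furrow formation in a partial APC/C knockdown that otherwise impairs only progression. Rear the control and each knockdown with and without the reporter, and score Elav and morphology. Classify subunits from reporter-free discs. If the second knockdown then has posterior medial photoreceptors, initiation occurred, and the reporter chromosome should be treated as an enhancer of its phenotype.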